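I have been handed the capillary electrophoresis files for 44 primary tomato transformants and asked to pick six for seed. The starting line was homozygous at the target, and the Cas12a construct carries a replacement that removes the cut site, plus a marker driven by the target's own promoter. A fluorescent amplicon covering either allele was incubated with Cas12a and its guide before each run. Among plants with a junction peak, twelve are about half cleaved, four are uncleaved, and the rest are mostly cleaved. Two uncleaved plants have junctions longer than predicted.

Peak areas give me the same measure as a gel, cut signal divided by total signal, provided the starting line cleaves completely. What I need is a replacement that reaches the seed.

The half-cleaved plants look heterozygous, but that shared promoter lets the donor recombine into a real junction and integrate elsewhere. Partial resistance could just be mutated leaf sectors. Finer sizing cannot resolve either problem.

Losing both sites probably marks strong, early cutting, which favors heritable replacement. I will therefore take all four uncleaved plants, including the two with long junctions, since a true event can have end joining on one side. Two half-cleaved plants can fill the remaining places.

End joining alone can also destroy both sites, and the evidence for this ranking is thin, so the offspring must decide. I will map the primers against the whole construct, self each plant, and screen twelve seedlings for any that keep the junction but lack the original allele. I will sequence their spanning products, then check both ends by blotting and long-range PCR.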